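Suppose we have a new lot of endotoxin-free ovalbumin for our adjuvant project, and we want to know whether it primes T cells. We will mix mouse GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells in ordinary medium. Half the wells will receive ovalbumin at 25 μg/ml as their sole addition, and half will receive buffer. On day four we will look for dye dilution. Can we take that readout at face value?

We can. You would have reason to worry if CpG1826 or CL097 were sitting in these wells. Those TLR agonists suppress OT-II division in this culture, even though CpG boosts expansion in a mouse. Comparing them calls for cultures with and without L-NMMA and indomethacin, followed by a choice made in animals.

But look at what we are adding today. It is only antigen, and these cells divide in response to it without any inhibitor. So gate on live OT-II cells, compare ovalbumin with buffer, and accept the lot if it drives clear division.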